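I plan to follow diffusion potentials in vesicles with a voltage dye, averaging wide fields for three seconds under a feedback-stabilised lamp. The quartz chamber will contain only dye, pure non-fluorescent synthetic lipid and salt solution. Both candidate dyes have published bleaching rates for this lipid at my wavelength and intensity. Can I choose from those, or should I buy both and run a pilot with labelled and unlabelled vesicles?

Lamp flicker is the usual worry, but your feedback stabiliser deals with that. What catches my eye is using a molecule's stability to predict the steadiness of an entire field. That fails when something else shines in the same band and dims at its own pace. It is probably why Archon1, so durable in laser-lit single cells, drifts by several percent within seconds in lamp-lit brain slices.

For that to happen, there must be a second emitter. Slices contain many, whereas your lipid, salts and quartz supply essentially none. The light you collect will be the dye's, so the dye's bleaching rate is the relevant number.

Choose from the published rates and skip the pilot. Provided both dyes are sensitive enough for your potentials, buy the slower-bleaching one and normalise to resting fluorescence in the ordinary way.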